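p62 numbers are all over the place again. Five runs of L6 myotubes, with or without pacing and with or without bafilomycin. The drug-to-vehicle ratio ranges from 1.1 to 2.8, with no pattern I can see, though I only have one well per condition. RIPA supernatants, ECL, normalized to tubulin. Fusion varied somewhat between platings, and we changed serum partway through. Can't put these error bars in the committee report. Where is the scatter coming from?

My best bet is variable differentiation, compounded by dividing one noisy well by another. p62 also responds modestly to short bafilomycin treatments, so a little noise moves the ratio a lot. I'd consider these sources, in order:

- Fusion and serum both alter basal autophagy and p62 synthesis. Use one serum lot, fix the seeding density and harvest day, and set a minimum fusion index.
- ECL saturates easily, especially for tubulin, which also changes with differentiation. Use a dilution series to find the linear range, and normalize to total protein.
- RIPA leaves aggregated p62 in the pellet, so you may be discarding what accumulates. Lyse directly in hot 2% SDS buffer and sonicate.

First, rerun your leftover lysates together, in duplicate. If the ratios converge, blame the blotting. Otherwise, run one plating with triplicate wells, using 100 nM bafilomycin for four hours from a fresh aliquot, and blot RIPA supernatants and pellets. A variable pellet share implicates extraction, while tight triplicates point to differences between platings. Probe LC3-II too, and make it your main readout if p62 stays noisy, since pacing can induce p62 transcription.

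Electrical stimulation may also weaken a bafilomycin block, though this is uncertain in myotubes. If the low ratios cluster in paced wells, harvest as pacing ends and check that the drug still raises LC3-II as much as in unpaced wells. If it doesn't, check lysosomal pH before concluding that flux fell.

For the committee, plot each run as paired points on a log scale, with the serum change marked. Comparing paced with unpaced within runs may remove much of the scatter, and every ratio so far is in the expected direction.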